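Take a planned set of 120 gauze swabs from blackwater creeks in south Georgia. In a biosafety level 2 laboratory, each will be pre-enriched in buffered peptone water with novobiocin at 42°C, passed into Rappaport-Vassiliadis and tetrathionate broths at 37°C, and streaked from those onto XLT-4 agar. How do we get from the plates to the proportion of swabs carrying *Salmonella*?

A broth positive requires *Salmonella* to come through both pre-enrichment and broth. In southeastern US creek swabs cultured this way, some comes through the first but is missed by both broths, which can cost a fifth of positives or more. Recovering it means bypassing the broths.

So streak each pre-enrichment onto XLT-4 at transfer, or keep it and streak when both broths are negative. Storage is unsettled, with refrigeration the first thing to try. Incubate at 37°C for 24–48 hours, purify suspect colonies, and confirm with *Salmonella* antiserum.

Among N swabs, let B be those confirmed through either broth and D those confirmed only directly. The groups cannot overlap, so the detected proportion is (B + D)/N, and broths alone understate it by D/N.

A student asks, "Why do the broths fail, and would knowing change anything?"

Perhaps water-stressed cells cannot tolerate them, or perhaps competitors take over at 37°C. Neither explanation is proven, and the calculation needs neither, because a confirmed isolate demonstrates presence. Add the plate and report (B + D)/N.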